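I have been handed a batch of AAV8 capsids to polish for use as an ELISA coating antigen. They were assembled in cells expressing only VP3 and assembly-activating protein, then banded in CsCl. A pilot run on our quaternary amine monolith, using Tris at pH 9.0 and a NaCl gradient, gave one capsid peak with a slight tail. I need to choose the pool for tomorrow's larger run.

Could that peak conceal a second population? With ordinary AAV8 vectors, capsids exposing the VP1 N-terminus persist through CsCl and largely coelute with the rest in magnesium-free buffer. There I would use 10 mM MgCl₂ to resolve them. These particles, however, are built entirely from VP3, so they have no VP1-unique region to expose. That reason for adjusting magnesium does not apply. I will keep the pilot conditions, pool the main peak with the usual tail cut, neutralize it, and check purity on a gel.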